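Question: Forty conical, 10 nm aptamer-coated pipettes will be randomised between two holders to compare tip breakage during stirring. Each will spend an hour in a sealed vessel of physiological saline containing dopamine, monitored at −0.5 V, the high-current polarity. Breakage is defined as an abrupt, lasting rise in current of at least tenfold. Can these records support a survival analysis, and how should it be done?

Model answer: Evaporation might raise conductivity, but the vessels are sealed.

Recording under one condition can conceal an event whose two effects counteract each other there. Dopamine binding is such an event. It compacts the aptamer layer, concentrating charge and probably slowing ions, with little net result at high-current polarity. A dopamine assay would therefore use the low-current branch, where the effects add.

That concealment matters only if binding is what must be detected. It may well occur here, but even an uncancelled response of around 10% could neither mimic nor mask a tenfold jump. Every pipette receives the same breakage time regardless.

The records at −0.5 V are therefore suitable. Treat each pipette as one replicate, censor intact tips at sixty minutes, plot Kaplan–Meier curves, and compare the holders with a log-rank test.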